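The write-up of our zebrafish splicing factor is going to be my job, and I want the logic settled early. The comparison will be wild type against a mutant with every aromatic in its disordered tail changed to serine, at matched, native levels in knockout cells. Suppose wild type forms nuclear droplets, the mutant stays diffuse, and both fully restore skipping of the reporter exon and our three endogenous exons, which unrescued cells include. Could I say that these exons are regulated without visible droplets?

Wholesale aromatic replacement misleads when splicing is lost and the missing droplets get the blame. That happens with TDP43 in human cells, where two tryptophans support reporter splicing separately from droplet formation. In the case I am considering, though, splicing is fully restored, so there is no loss to attribute. Whatever else these aromatics do, the protein regulates our exons without them and without visible droplets. A narrower mutant would not change that inference. Given that result, I will write that visible condensation is dispensable for skipping these four exons.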